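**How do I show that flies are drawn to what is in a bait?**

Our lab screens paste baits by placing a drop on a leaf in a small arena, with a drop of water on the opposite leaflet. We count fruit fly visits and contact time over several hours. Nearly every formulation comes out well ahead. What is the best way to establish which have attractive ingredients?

**Best answer:** Test every bait directly against an equal volume of plain agar, and run agar against water in separate arenas. Flies can visit and linger on foodless gel far more than on water, sometimes about as much as on bait, so your present baseline may flatter everything. Try 1–2% agar without additives, checking that it stays raised throughout. Randomise sides and report bait-to-agar ratios with confidence intervals, keeping pairings separate. Only beating agar supports your claim. Evidence across strains is thin, but the agar and water pairing will show how your flies respond.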